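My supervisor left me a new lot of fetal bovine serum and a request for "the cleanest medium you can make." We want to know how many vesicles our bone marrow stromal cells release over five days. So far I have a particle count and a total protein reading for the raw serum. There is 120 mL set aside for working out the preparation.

If I judged cleanliness alone, I would pick 100 kDa ultrafiltration and risk measuring the output of undernourished cells. That membrane holds back most protein, growth factors included, and doubling the serum to 10% may not restore division.

A better score is the percentage of particles removed divided by the percentage of protein lost. I expect about one for ultrafiltration and about two for polyethylene glycol (PEG), which removes nearly all particles while sparing around half the protein.

So I will start with 40 mL of serum and 10 mL of sterile 50% w/v PEG 6000, giving 10%. After a night at 4°C and 30 minutes at 1,500 × g, I will sterile-filter the supernatant and repeat both readings, multiplying by 1.25 for dilution. If too many particles remain, I will find the lowest sufficient PEG concentration up to 16%, since extra PEG costs protein.

I cannot assume this transfers to marrow cells. Before collecting, I need five-day growth curves in 5% treated serum and the equivalent 4% untreated serum. A viability stain could pass a culture that had stopped growing.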